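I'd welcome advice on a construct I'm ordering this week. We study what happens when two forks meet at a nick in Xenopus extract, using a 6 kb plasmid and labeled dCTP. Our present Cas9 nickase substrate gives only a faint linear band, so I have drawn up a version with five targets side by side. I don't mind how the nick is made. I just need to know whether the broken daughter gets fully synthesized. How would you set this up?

Order an array that you can nick beforehand and protect with Tet repressor. Five neighboring Cas9 targets would strengthen your linear band, but they can also shut down the synthesis you want to see. Cas9 probably stays in the way, although that has not been demonstrated.

1. Place five Nb.BsmI sites between six tet operators, with all nicks on the same strand and 23 bp apart.
2. Nick the plasmid and remove the enzyme by gel-purifying the circles.
3. Incubate them with repressor for an hour, and add repressor to the extract as well. Nearly all should undergo collapse. Leave it out of your control so that those nicks seal.
4. Measure linear (L) and circular (C) monomers early, and calculate collapse as f = 2L/(L + C).
5. After two hours, purify with phenol–chloroform to keep large products, and digest. Count slightly shortened array fragments too, since repeats are often deleted.
6. Express the array signal relative to another fragment and then to your control. Values reliably above 1 − f/2, once replication efficiency is accounted for, indicate completed repair synthesis.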